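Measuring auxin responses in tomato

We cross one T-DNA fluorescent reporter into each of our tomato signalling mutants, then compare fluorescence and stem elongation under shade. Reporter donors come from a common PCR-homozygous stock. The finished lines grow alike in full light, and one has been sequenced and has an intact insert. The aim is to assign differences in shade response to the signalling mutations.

A quick comparison could blame a signalling mutation for the effect of a duplication beside the reporter. Donors with identical bands and normal growth in full light can transmit different structures.

1. Assemble the locus from long reads of each experimental line, because one clean relative cannot certify the others.

2. Divide depth by the genome-wide median across several hundred kilobases on each side, because long duplications can leave junctions looking normal. About 1 is normal, while 1.5 and 2 indicate heterozygous and homozygous duplications.

3. Compare lines with matching structures, so that flanking dosage cannot explain their differences.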